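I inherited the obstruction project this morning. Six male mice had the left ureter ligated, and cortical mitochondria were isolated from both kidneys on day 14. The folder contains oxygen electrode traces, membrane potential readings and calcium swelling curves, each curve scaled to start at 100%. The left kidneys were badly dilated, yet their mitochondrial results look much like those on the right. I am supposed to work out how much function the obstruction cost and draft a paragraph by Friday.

To say what was lost, I need to know what normal is, and every sample here came from a ligated mouse. The right kidneys carried extra filtration and shared the circulation throughout. By day 14, they could have lost something like half their succinate respiration themselves. That size rests on thin evidence, so I cannot use it as a correction.

Writing O for obstructed, C for contralateral and S for sham, I have O − C = (O − S) − (C − S). Two large deficits would leave a small gap. Compensation in C could also open a gap with O unchanged.

My first request must therefore be a fresh cohort with concurrent shams, all harvested on day 14. I will prepare the three kidney groups side by side and match their protein concentrations.

I want confidence intervals for O − S, C − S and O − C, keeping each mouse's kidneys paired. I will set a meaningful margin in advance and regard C as normal only if its whole interval against S lies inside it. Each endpoint needs its own verdict, since membrane potential and pyruvate respiration can hold up despite other defects. That means running both pyruvate plus malate and succinate plus rotenone.

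Those scaled curves need another look too. Mitochondria that start swollen may have little response left, and scaling hides their starting point. I will show raw absorbance at 520 nm next to (initial − final)/initial. Low readings might reflect preparation purity, so I will test for permeability transition with EGTA and cyclosporin A. I will compare recovery as well, without treating similar yields as proof of health.

If the paired analysis confirms my impression, Friday's paragraph will read: "No difference was detected between kidneys. Without sham-operated animals, we cannot tell whether neither kidney was affected or both were."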